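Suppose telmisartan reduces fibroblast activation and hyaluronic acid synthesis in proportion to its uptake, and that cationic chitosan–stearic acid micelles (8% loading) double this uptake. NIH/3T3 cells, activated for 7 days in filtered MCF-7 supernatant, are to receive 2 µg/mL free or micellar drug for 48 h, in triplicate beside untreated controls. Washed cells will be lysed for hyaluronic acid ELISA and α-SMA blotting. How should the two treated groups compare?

At 8% loading, 2 µg/mL telmisartan brings about 23 µg/mL of chitosan–stearic acid with it, so the carrier deserves attention. Chitosan is a polycation and hyaluronic acid a polyanion. The carrier could hold secreted hyaluronic acid on the cells, raising the lysate value, or mask it in the ELISA, lowering the value. To overturn the comparison, retention would have to offset the extra suppression from doubled drug uptake. Although the polymer is probably in excess by mass, chitosan is only partly charged at pH 7.4, physiological salt weakens its binding to hyaluronic acid, and medium proteins compete for its surface. Washing then removes unbound carrier, and the lysate supplies abundant competing nucleic acid. Some bias is possible, but a reversal is the less likely outcome, and this interaction would not affect a denaturing α-SMA blot.

Cationic amphiphiles can also damage membranes, and cell loss would mimic reduced synthesis. This concentration is modest for a chitosan carrier, however, and normalising to cell protein handles small differences in cell number. The stearate is covalently attached, so it is unlikely to act as a substantial dose of free fatty acid. Any hyaluronic acid supplied by the MCF-7 supernatant is common to all groups and largely washed away.

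On the stated assumptions, both treatments should lower α-SMA and cell-associated hyaluronic acid, with the micellar group lowest, the free-drug group intermediate and the untreated group highest. The micellar reduction from control should be roughly twice the free-drug reduction until the response nears its floor. For illustration, a 20% fall with free drug would correspond to about 40% with micelles. Empty micelles and a hyaluronic acid spike into lysate would confirm the size of the drug's contribution, and the ELISA result should be described as cell-associated hyaluronic acid, since the secreted pool is discarded.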